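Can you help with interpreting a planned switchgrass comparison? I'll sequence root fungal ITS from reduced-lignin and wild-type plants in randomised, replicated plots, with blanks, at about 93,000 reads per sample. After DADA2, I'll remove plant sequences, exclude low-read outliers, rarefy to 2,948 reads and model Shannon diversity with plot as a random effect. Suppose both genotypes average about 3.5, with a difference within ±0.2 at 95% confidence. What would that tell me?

Let's start with what rarefied Shannon diversity relies on: enough reads to estimate the proportions of the taxa that carry most of the community. That is harder in very rich soil communities, but our value of 3.5 corresponds to only about 33 equally common variants.

We keep roughly 3% of the raw reads, so could losing rare variants hide a difference? A variant at 0.1% still gets about three reads, and rarer ones carry little weight. The approximate downward bias is the number of variants divided by twice the depth, or roughly 0.03 to 0.05 for 200 to 300 variants. That is well below 0.2, and mostly shared between genotypes.

Roots also bring host DNA, but we remove those reads before equalising depth. Exclusions would matter only if numerous and concentrated in one genotype, which nothing here suggests.

So we can conclude that reduced lignin has little or no effect on root fungal Shannon diversity under these field conditions. The interval excludes differences beyond about 20% in the effective number of variants, making this an informative null result. It applies to fungi our primers detect, and leaves open changes in composition, rare-taxon richness or total colonisation.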